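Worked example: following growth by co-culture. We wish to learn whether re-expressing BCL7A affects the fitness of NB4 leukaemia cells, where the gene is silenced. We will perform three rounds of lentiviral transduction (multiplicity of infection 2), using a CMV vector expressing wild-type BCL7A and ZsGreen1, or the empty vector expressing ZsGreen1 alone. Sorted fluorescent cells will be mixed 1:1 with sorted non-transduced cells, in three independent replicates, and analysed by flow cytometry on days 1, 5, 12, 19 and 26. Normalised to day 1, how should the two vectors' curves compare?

The empty-vector curve should stay near 1, while the BCL7A curve should fall progressively below it if, as its silencing suggests, the gene restrains NB4 growth.

Each culture is a race between fluorescent and non-transduced cells in the same medium, so a small difference in division or survival compounds. As an illustration, a net growth disadvantage of 5% per day would reduce the green to non-green ratio to roughly 0.3 by day 26. The green fraction would fall from 50% to about 22%, or 0.45 after normalisation. Dividing by the day 1 value corrects for imperfect mixing.

Could transduction stress, the burden of ZsGreen1 or CMV silencing also deplete green cells? They could cause some downward drift, but both vectors share the promoter, reporter and handling, so the empty-vector curve provides the baseline for these effects.

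We therefore read the gap between the curves. A gap that widens across all three replicates means that re-expressing BCL7A reduces fitness, whereas overlapping curves would mean no detectable cost under these conditions.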